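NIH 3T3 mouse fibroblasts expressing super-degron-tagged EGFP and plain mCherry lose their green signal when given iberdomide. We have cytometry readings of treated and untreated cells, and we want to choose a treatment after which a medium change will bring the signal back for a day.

The reporter level G reflects synthesis s and removal at rate k:

dG/dt = s − kG.

The drug raises k, but its effect saturates. Even with wild-type mouse cereblon, degradation is half-maximal around 0.1–1 nM, so 10 nM works almost as fast as 1 μM.

If washing reset s and k to constant drug-free values, G would climb steadily toward s/k whatever the dose. Yet after 0.1–1 μM, G rises at 3 h and drops by 6 h, despite rewashing. That model therefore fails, possibly because drug is retained. Excess drug buys little depletion and costs lasting recovery.

It follows that dose must be selected on both. Apply 1, 3, 10 and 30 nM for 6 h, then wash, alongside washed vehicle and continuously treated controls. Measure beforehand and at 0, 3, 6 and 24 h after washing. From geometric means in mCherry-positive cells, compute

R = [(EGFP − background)/mCherry] / [the same ratio for vehicle].

Take the lowest dose with R(0) low enough and R(6) and R(24) near or above R(3). At 10 nM, expect roughly 0.7 from 3 h onward.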